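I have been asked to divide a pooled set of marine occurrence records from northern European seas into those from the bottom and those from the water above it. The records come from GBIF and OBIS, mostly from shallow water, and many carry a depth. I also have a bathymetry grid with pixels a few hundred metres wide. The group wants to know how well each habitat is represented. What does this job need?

My first instinct is to drop whatever plots beneath the seabed and classify the rest. With data like these, though, that removes about half of the records with a depth and leaves very few classed as benthic. I could end up calling the seabed poorly sampled on the strength of my own filtering.

Results differ between labs, so I need a figure for this download. I will draw a random sample of records with depths and count known bottom-dwelling taxa and other taxa, before and after the pixel filter. If either count falls a long way, I will tell the group that this is a substantial change to their data.

Then I will work through the whole set:

1. I will divide the region at the 500 m contour and exclude records that claim a greater depth while sitting on the shallow side. I expect very few, because only reports deeper than 500 m can fail.
2. I will compare every remaining depth with its pixel, allowing for the reported depth accuracy.
3. I will label each record planktonic, benthic or below the seafloor.
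4. I will withhold the third class from the habitat split, but leave it in the file with a flag.
5. I will write down the contour losses and the pixel losses as two numbers.

Is this sure to work? I can rely on it to show where records drop out. It will not bring them back or tell me which are wrong, since the depth, the position or the grid could be responsible for any mismatch. The loss of about half happens within this very procedure.

That is still the accounting the group needs. I will warn them now to expect a much smaller classified set, and hand over the flagged records with it.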